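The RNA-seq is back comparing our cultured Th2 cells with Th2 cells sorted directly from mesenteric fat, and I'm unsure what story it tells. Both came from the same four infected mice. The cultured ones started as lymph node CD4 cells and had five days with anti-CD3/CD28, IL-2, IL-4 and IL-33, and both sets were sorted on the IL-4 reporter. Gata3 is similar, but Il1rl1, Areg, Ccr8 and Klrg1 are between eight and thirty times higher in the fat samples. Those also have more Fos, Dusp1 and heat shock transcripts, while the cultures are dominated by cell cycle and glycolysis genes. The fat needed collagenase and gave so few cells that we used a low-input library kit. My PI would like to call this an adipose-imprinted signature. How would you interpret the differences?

The fat cells look like mature tissue Th2 cells, but this comparison can't establish adipose imprinting. I see three overlapping effects:

1. The Il1rl1, Areg, Ccr8 and Klrg1 gap may largely reflect your culture. IL-33 can induce these without fat, but anti-CD3/CD28 suppresses development of ST2-positive cells even with IL-33 present. Check Foxp3 and your TCR gating, since Tregs and ILC2s share them.
2. Cell cycle and glycolysis genes reflect stimulation in culture.
3. Fos, Dusp1 and heat shock transcripts suggest digestion stress, which can also raise Areg.

If the library kits differed, that effect can't be separated computationally either.

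I'd call this "enriched in ex vivo adipose versus cultured Th2 cells". First, culture infected node cells for five days in just IL-2 and IL-33, and see how much of the gap closes. To test imprinting, sort Th2 cells directly from fat, node and another infected tissue, matching digestion, cell numbers and kit. Flow for ST2 and KLRG1 is a cheap first readout for both.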